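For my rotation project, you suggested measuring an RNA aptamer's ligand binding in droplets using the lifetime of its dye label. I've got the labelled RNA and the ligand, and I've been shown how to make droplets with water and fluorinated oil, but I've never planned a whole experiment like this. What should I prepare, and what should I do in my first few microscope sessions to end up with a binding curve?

Get a binding curve in a cuvette first, then repeat it in droplets, one premixed ligand concentration at a time. The main unknown is whether binding changes your dye's lifetime enough to measure.

Prepare RNase-free tubes, tips and the aptamer's published buffer, including its magnesium. You'll also need several hydrophobic chips, oil with about 2% PEG-based fluorosurfactant, and a lifetime standard suited to your filters. Look up the expected Kd and folding protocol. A typical one is 90 °C for two minutes without magnesium, cooling on ice, then adding magnesium and leaving it for 20 minutes at room temperature.

In session one, record the instrument response, standard and buffer blank, then compare RNA alone with RNA plus saturating ligand, in triplicate. Check ligand alone for fluorescence, and free dye plus ligand for direct quenching. A reproducible shift of 0.2 ns is workable. If there's none, check folding and magnesium, then try anisotropy or another label position. If it works, titrate zero plus about ten concentrations from a hundredth to a hundred times Kd, equilibrating for 30 minutes. Hold RNA constant at 10 to 50 nM, ideally below Kd, and keep any DMSO constant too.

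In session two, run just the free and saturated samples in droplets, starting near 1 µL/min aqueous and 3 µL/min oil. Keep the count rate within droplets below about 1 to 2% of the laser repetition rate, and pool around 100,000 photons per sample. Disagreement with the cuvette suggests adsorption or ligand escaping into the oil. If they disagree and your buffer is low in salt, try 150 mM NaCl in both formats, since low salt can distort a labelled DNA hairpin's decay in some droplets. That may not carry over to your RNA and surfactant, so keep the change only if the decays agree, and redo the cuvette curve because salt can shift Kd.

In session three, run the series from low to high, flushing between samples, then repeat the zero on clean tubing to check drift. Plot amplitude-weighted mean lifetime against ligand concentration and fit a single-site curve, using the quadratic form if RNA isn't well below Kd. Repeat on three days with fresh dilutions for your error bars, and freeze the RNA in single-use aliquots now so each run starts alike.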